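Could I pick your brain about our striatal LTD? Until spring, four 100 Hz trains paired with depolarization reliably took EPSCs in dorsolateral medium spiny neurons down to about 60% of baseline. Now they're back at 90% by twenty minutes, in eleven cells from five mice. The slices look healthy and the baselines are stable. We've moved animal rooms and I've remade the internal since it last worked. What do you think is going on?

I'd suspect the internal first. Excess EGTA blunts the calcium signal, and degraded GTP weakens mGluR signaling. Remake it with fresh ATP and GTP, checking the original recipe, pH and osmolarity (0.1 to 0.3 mM EGTA is typical). Interleave it with the current batch in the same mice, inducing at a consistent time, about ten minutes after break-in.

Next is the move, since stress can impair striatal cannabinoid signaling. If both internals fail, try 1 µM WIN55,212-2. Weak depression points toward CB1, so check noise, housing and light cycle, and compare mice housed elsewhere or settled for two to three weeks.

If WIN works, look at induction. Check bath temperature and electrode position, because the trains must also recruit dopamine fibers. Rescue by 10 µM quinpirole would suggest insufficient D2 activation. Failing that, revisit CB1, since WIN's high efficacy can mask partial impairment. This may not hold in striatum, so check by comparing 2-AG and THC responses with the mice housed elsewhere.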